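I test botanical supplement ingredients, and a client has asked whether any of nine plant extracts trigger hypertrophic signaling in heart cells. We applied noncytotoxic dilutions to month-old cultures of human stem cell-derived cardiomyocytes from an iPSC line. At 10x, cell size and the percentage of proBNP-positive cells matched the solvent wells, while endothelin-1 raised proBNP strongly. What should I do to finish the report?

Add qPCR for all nine extracts before reporting them as inactive. Both of your readouts can stay at baseline through a two- to fivefold rise in NPPA or NPPB mRNA, even when a powerful agonist stains well.

Assay both transcripts following a 24-hour, serum-free exposure, using four or five independent differentiations if possible. Keep your solvent and endothelin-1 wells, and add bryostatin-1 at 10 nM as a milder benchmark. Provided both agonists register, an extract passes when each gene's upper confidence bound is under your solvent-derived cutoff. Rerun anything inconclusive.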